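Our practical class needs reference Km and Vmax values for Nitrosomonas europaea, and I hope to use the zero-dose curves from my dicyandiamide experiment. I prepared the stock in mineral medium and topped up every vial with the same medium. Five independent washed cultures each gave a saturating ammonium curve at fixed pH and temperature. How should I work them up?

Use those curves as they stand. Concern would arise with DMSO stocks, since 0.1% can depress both parameters by around 10% to a third despite normal growth, apparently more in Nitrosospira multiformis than in your species. That evidence is mixed and calls for a solvent-free comparison whenever DMSO is used. Your stock was made in medium, so no carrier reached the controls.

Fit each culture's rates to v = Vmax × S/(Km + S). Report apparent means with 95% intervals, stating pH, temperature and whether S is total ammonium or free ammonia.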